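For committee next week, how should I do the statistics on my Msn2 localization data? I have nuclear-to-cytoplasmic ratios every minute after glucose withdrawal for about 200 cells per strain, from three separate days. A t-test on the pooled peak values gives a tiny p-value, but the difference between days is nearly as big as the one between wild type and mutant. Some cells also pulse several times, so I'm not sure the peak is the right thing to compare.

Use the day as your replicate, so n is three. Cells from one culture aren't independent, and pooling them makes the p-value misleadingly small. Assuming both strains were imaged each day, take the median of your per-cell measure for each strain and day, then run a paired t-test on the three pairs. Pairing removes shared day effects, so a consistent difference can still emerge. Use log values if the effect looks proportional. If the strains were imaged separately, use Welch's test and acknowledge that day and strain are hard to separate.

For the main measure, I'd use the mean baseline-subtracted ratio over a fixed window, such as the first 60 minutes, because peaks are noisy and ignore repeat pulses. Choose it before testing. Then describe first-peak height, time to first peak, fraction responding and later pulses per hour. Use one pulse threshold for both strains, such as three standard deviations above baseline for two consecutive frames.

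Show individual cells as faint points colored by day, with the paired daily medians joined by lines, and report the difference with its 95% confidence interval. Add a heatmap of single-cell traces, since averages hide asynchronous pulses.

A mixed model with day and culture as random effects is an alternative, but gains little with three days. If the result is borderline, present it as preliminary and plan a fixed number of additional days, perhaps three.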